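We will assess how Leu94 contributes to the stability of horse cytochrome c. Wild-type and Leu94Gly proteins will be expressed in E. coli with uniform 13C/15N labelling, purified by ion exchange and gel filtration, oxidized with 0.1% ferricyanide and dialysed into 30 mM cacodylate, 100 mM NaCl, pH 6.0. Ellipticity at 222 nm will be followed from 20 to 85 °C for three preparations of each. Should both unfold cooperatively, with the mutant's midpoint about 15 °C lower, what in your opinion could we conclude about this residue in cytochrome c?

I first want to know how much energy 15 °C represents. With a rough unfolding enthalpy of 300–400 kJ/mol and a midpoint near 355 K, I get a destabilisation of around 10–17 kJ/mol. That is reasonable for removing a buried leucine side chain and putting glycine into a helix.

Could the isotopes compete with that? Labelling adds roughly 5% to the mass but leaves the electronic structure, and therefore hydrogen bonding and packing, essentially unchanged. I would expect well under a degree of shift, shared by both proteins, so it cannot explain fifteen.

Might the oxidant run out? Ferricyanide at 0.1% is about 3 mM, comfortably above even a few hundred micromolar protein, and the reaction is fast compared with dialysis. Both proteins should start in the ferric state.

The temperature range is tighter. Wild-type horse cytochrome c melts at roughly 80 °C or a little above at this pH, so stopping at 85 °C leaves little unfolded baseline. That could move its fitted midpoint by a few degrees, affecting the size of the difference without removing it.

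I would conclude that Leu94 contributes substantially to the thermal stability of oxidised horse cytochrome c, consistent with its position where the N- and C-terminal helices pack together, but is not essential for forming a cooperatively melting helical structure. The shift combines lost side-chain packing with glycine's poor helix propensity, which Leu94Ala would help separate. It doesn't establish that the mutant's tertiary structure is fully native, and my energy estimate assumes reversible, roughly two-state unfolding.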